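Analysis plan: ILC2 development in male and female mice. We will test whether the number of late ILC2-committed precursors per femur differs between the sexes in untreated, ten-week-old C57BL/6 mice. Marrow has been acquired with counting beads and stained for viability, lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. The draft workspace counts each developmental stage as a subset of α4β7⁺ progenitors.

The α4β7⁺ parent gate would exclude most of the cells we intend to count, because this integrin declines as IL17RB comes on. We will remove that gate and count live Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ singlets, using fluorescence-minus-one boundaries. We require IL18Rα because it remains through commitment and disappears only after ST2 is gained. Since evidence for this staging is limited, we will check in each sex that α4β7 is lower on these cells than on PD-1⁺ IL17RB⁻ progenitors, and backgate to measure what the draft would have missed.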